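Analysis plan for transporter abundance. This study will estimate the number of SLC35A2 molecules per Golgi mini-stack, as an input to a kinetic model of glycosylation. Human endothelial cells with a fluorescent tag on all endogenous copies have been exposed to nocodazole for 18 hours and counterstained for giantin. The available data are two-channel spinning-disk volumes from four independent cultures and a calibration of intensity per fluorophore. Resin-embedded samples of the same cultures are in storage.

The primary outcome will be Σ molecules / Σ n for each cell, where n is the estimated number of stacks in an object. Dispersed objects can be dimers, and a dimer fraction f inflates the per-object mean by 1 + f, or roughly 1.5-fold if half are paired. A median is also unsuitable, because it may fall in or between the two populations.

1. Objects will be segmented on deconvolved giantin images, with touching pairs left intact.
2. The single-stack length, l, provisionally 0.6 μm, will be measured by electron microscopy of the stored samples. Because evidence for pairing is inconsistent across laboratories, these sections will also be examined for pairs.
3. Each object of length L will receive n = max(1, round(L/l)).
4. Transporter intensities will be background-subtracted and converted to molecules, and both sums will cover identical objects.

We will report the observed dimer fraction, a monomer-only estimate, and sensitivity to l and the segmentation threshold. Unless dimers carry approximately double the monomer signal, the classes will be presented separately.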